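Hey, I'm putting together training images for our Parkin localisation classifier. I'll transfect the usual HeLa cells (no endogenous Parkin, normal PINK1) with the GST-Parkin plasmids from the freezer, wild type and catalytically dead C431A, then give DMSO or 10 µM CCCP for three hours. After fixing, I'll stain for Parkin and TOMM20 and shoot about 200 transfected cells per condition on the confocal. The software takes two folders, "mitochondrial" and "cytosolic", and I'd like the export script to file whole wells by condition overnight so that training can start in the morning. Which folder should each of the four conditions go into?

Filing whole wells works only if treatment reliably predicts localisation. With DMSO, healthy mitochondria import and degrade PINK1, so both constructs should remain cytosolic. An N-terminal tag can loosen Parkin's autoinhibition, but without accumulated PINK1 there is little to draw it to mitochondria. Three hours of 10 µM CCCP is ample for wild-type recruitment in most transfected HeLa cells, and too short for extensive mitochondrial clearance. A minority of nonresponders should add tolerable label noise.

C431A with CCCP is harder. Parkin normally binds phosphorylated ubiquitin on mitochondria and then attaches more ubiquitin, which PINK1 phosphorylates to recruit more Parkin. The dead enzyme cannot drive that feedback, and these cells have no endogenous Parkin to do it instead. The ordinary expectation is therefore a largely cytosolic signal.

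However, GST forms dimers. C431A retains its phosphoubiquitin binding site, and PINK1 can still phosphorylate the ubiquitin already on the outer membrane. A dimer with two binding sites could hold on to this sparse signal much more tightly than a monomer, allowing recruitment without catalysis. Whether that produces strong, partial or negligible recruitment here cannot be predicted confidently, but it is a real risk, and a wrong assignment would mislabel a quarter of the training set.

The script should put wild type with CCCP in "mitochondrial" and both DMSO conditions in "cytosolic". C431A with CCCP should be exported to a holding location outside both folders. Training can start on the other three conditions in the morning, while a few dozen mutant cells are inspected against TOMM20. That well can then be filed by its observed pattern, or cell by cell if it is mixed.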